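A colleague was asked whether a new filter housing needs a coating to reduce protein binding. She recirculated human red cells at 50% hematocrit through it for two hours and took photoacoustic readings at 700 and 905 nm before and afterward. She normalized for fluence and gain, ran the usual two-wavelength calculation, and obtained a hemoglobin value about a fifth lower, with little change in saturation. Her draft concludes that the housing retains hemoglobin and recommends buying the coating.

The recommendation is premature, because broken cells could explain the entire decline. Near-infrared apparent hemoglobin in concentrated blood follows the intact cells, dropping about one percent for each percent lysed even when nothing leaves the fluid. Steady saturation offers no reassurance, since a loss shared by both wavelengths largely cancels in a ratio.

She should first assay total hemoglobin chemically in well-mixed, unspun samples from before and after circulation. At constant volume, only a deficit there supports retention.

If the total is unchanged, she should reinterpret her solution of Pi = εHb(λi)·a + εHbO2(λi)·b. With T = a + b and starting value T0, lysis is approximately 1 − T/T0 and intact hematocrit is 50%·T/T0. Her readings would then suggest about 20% lysis and 40% hematocrit.

That relationship is not widely validated and can exaggerate damage. She should correct it using known mixtures of the same donor's blood and clarified lysate, and check supernatant hemoglobin. Confirmed lysis would direct attention to whatever damages cells in the pump or housing before any coating is purchased.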